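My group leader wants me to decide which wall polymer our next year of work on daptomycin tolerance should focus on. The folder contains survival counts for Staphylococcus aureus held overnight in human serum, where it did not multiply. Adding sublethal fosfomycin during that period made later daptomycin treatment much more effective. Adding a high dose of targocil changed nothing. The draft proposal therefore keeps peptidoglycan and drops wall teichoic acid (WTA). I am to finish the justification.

The case for dropping WTA assumes that targocil stopped it accumulating, and nothing in this folder shows that. In non-growing cells in serum, this export inhibitor can leave D-alanylated WTA above baseline whatever its broth potency suggests. The proposal could be right, but these counts cannot establish it.

I will repeat the incubation in one serum batch, adding separate cultures with the TarO inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), plus broth and untreated serum controls. After confirming viability, I will extract equal cell numbers, measure WTA by native electrophoresis with alcian blue, and assay D-alanine enzymatically. I need (inhibitor − broth)/(serum − broth) near zero for both readouts. Evidence for these doses is narrow, so I may have to adjust them.

I will also measure peptidoglycan by dry weight, particularly because tunicamycin can affect it, and challenge all groups in serum. If tolerance survives both verified blocks but falls when peptidoglycan accumulation is prevented, I can recommend peptidoglycan. That would still leave open a role for pre-existing WTA.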